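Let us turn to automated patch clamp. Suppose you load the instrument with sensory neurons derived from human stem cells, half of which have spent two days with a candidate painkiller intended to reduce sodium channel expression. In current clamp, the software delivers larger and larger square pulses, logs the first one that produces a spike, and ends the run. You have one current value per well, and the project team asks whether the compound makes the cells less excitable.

That spreadsheet could make a useful compound look inactive. A square pulse arrives so quickly that even a depleted set of sodium channels can produce one spike before inactivating. A gradual rise gives them time to inactivate, and the shortage shows.

So reprogram the instrument to give every cell both shapes from −60 mV. Use ramps lasting one second, and raise the peak without changing the duration. For human neurons, start with 100 pA increments and a 10 nA ceiling, scaling down if your cells are small. Then find rheobase with one-second steps, and count spikes at one, two, three and four times that current.

Your main outcomes are ramp rheobase and the fraction that fire to ramps, the latter compared by Fisher's exact test. Above all, stop the software from discarding silent wells. If a cell still spikes to a step, its ramp failure is a result, and you keep it as censored at the ceiling.

The channel explanation is an inference, and your platform needs its own pilot, so first confirm that most controls fire to ramps.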